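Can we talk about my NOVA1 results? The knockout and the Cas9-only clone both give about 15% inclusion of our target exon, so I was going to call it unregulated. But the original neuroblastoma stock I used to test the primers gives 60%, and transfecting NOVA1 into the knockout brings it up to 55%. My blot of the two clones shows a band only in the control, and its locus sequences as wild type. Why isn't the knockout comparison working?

Your Cas9-only clone looks like the odd one out. The parental stock gives 60%, the knockout 15% and the rescue 55%, which is just what you'd expect if NOVA1 promotes inclusion, so I wouldn't call the exon unregulated.

Most likely, the control clone makes too little NOVA1. Neuroblastoma lines are heterogeneous, and neither a wild-type locus nor a visible band shows that expression matches the parent. Alternatively, it may have normal NOVA1 but a different cell state, with other splicing factors changed. A mislabelled RNA sample is also worth excluding.

Blot the parental stock beside both clones, with a dilution series of parental lysate, and repeat the RT-PCR on fresh RNA from those same cultures at matched density. Also transfect NOVA1 into the control. Low protein and restored inclusion would point to dosage, whereas normal protein would suggest another clonal difference. Include an empty vector in both clones to exclude a transfection effect.

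Because the knockout could also have come from a cell with low inclusion, and overexpression can force splicing changes, confirm the result without cloning. Treat the parental population with two independent NOVA1 guides or siRNAs alongside a non-targeting control, and check depletion by blot. If inclusion falls from 60%, make that your main comparison, supported by the rescue.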